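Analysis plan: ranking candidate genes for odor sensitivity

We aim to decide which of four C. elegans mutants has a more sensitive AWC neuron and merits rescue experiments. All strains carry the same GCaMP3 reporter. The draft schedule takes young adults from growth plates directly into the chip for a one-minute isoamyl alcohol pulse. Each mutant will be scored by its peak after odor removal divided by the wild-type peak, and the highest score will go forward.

Measure every strain both fed and after a matched period without food before choosing a candidate. On the draft schedule, the wild-type mean should be roughly zero, since feeding can effectively shut off this response. The score would then divide by noise. It would also favor mutants that have lost feeding-state control, whatever their sensitivity. Loss of the kinase CMK-1, for example, permits robust responses in both states.

We will first run a wild-type pilot with different animals at 0, 15, 30, 60 and 120 minutes off food, using food-free holding plates. The shortest interval giving dependable responses will define the starved condition. No required interval is established, and findings vary between labs, so the pilot must also confirm the effect in our hands.

For the main experiment, we will image at least ten animals per genotype and feeding state. Each animal's clock will run from leaving food until stimulation, including chip time. Odor-free recordings will reveal spontaneous transients, which prolonged starvation can increase. Starved wild types in each session will verify the reporter and delivery. We will not rely on extra odor to rescue fed controls, as it is unlikely to work.

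We will express traces as ΔF/F₀ = (F − F₀)/F₀, with F₀ averaged over one fixed baseline window. Individual post-removal peaks will appear alongside the means and be compared with buffer-only switches, because even a nonresponding trace has a positive maximum. We will report differences from wild type within each feeding state.

A mutant that exceeds wild type only when fed will be classed as a candidate for altered feeding-state control. One that also exceeds it when starved will proceed to a dilution series to test sensitivity. Conclusions will cover only signals detectable with this reporter and pulse length, and flat traces will not be taken as an inability to smell.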